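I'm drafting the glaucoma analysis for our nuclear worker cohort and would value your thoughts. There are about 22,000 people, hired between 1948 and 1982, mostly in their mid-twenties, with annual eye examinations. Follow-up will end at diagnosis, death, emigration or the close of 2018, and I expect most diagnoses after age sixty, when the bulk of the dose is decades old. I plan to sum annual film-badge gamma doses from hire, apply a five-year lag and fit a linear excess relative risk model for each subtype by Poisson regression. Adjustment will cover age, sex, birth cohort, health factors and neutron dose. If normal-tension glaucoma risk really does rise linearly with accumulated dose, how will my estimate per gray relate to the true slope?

The estimate depends on how closely lagged badge dose tracks the dose that actually drives risk. The five-year lag is an assumption, and a wrong lag could count irrelevant exposure or discard relevant exposure. To shift the slope appreciably, however, the disputed years would have to hold a substantial share of cumulative dose at the ages when cases occur. Here, workers hired in their mid-twenties are mostly diagnosed after sixty, with most of their dose decades old. Lags of zero, five or ten years therefore assign nearly the same doses to cases and to comparable person-years. If roughly 5% of dose were wrongly included or excluded, the slope would move by about that proportion, probably far less than its confidence interval.

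Badge readings are also imperfect measures of dose to the eye. Independent reading errors tend to flatten a slope, but they largely average out when many readings are summed. A shared calibration or geometry error would persist and rescale it, so badges reading 20% high would lower the estimate by about 17%. For penetrating gamma radiation, badge and eye doses should be reasonably close, and nothing stated points to a large discrepancy.

If risk truly rises linearly with accumulated dose, the estimate should therefore be close to the true slope, within sampling error, with no material bias from the five-year lag. It should be reported as excess relative risk per gray of recorded badge dose. Refitting with lags of zero, ten and fifteen years would be expected to give much the same value.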